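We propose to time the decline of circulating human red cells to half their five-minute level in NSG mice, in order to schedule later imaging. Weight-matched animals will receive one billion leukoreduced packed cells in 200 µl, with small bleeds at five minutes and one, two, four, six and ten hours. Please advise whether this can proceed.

A baseline taken after injection made me pause, since early effects can reverse or fade unobserved. Gene silencing in yeast, for example, looks weak after prolonged exposure to a probing polymerase, possibly because escapes accumulate. The counterpart here arises with leukocyte-enriched whole blood: sequestration puts the five-minute sample in a trough, and red cells then tend to rise above 100% for two to four hours, apparently by returning.

That distortion requires a rebound, and your leukoreduced cells decline without one. Some leave before five minutes, but you are timing only the subsequent fall. Proceed as written, and expect the halfway point at roughly four hours, with considerable variation.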